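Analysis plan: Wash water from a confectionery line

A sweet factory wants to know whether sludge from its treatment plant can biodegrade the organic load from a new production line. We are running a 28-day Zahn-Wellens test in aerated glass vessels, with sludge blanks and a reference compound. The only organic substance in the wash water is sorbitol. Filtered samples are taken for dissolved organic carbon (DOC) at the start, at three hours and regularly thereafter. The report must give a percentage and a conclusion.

DOC loss overstates biodegradation when a substance, or something released from it later, sticks to sludge or glass. That is a concern for polymers and other potentially sorbing chemicals, even soluble ones with good three-hour recovery, and those need oxygen uptake measured alongside DOC. Sorbitol, however, is a small, uncharged, very hydrophilic sugar alcohol that enters ordinary sugar metabolism. It has no appreciable tendency to sorb and releases no persistent, sticky fragments. It is also nonvolatile. We will therefore use the standard DOC analysis.

1. We will confirm from the records that the vessels began with 50–400 mg DOC/L and 0.2–1.0 g sludge solids/L, at 2.5–4 parts solids per part carbon.
2. We will check that they stayed aerated at 20–25 °C and pH 6.5–8.0, and that evaporated water was replaced before sampling.
3. We will subtract the matching blank from every DOC reading.
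4. We will compare the three-hour value with the dose. Because sludge can consume sorbitol quickly, an early fall may reflect real uptake, and we will note any such fall in the report.
5. We will calculate percentage degradation as 100 × [1 − (Ct − Bt)/(C3 − B3)]. Here C and B are test and blank DOC, taken at time t and at three hours.
6. We will accept the run if the reference reaches at least 70% removal within 14 days. Otherwise, we will repeat it with fresh sludge.
7. We will plot each vessel's curve and report the lag, the plateau and the day-28 mean, together with the spread between replicates.

Removal of at least 70% will be reported as evidence that this sludge biodegrades the wash water's organic load. That figure includes carbon built into new cells, as is usual for this test. No additional oxygen measurements are needed to answer the factory's question.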